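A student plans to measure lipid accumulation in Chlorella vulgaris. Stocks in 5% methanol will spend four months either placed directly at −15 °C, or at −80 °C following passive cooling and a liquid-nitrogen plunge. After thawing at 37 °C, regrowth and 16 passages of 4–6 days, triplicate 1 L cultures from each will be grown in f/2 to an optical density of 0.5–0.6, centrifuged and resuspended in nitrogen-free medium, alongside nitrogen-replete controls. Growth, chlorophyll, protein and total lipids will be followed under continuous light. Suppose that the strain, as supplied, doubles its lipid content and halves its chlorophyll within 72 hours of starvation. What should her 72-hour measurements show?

She should not expect either stock to reproduce the doubling of lipid and halving of chlorophyll. Cultures that recover will probably still shift in those directions relative to their nitrogen-replete controls, but the response may well be weaker or delayed, and its size has to be measured. The −15 °C stock may not regrow at all.

The reason is the storage temperature. At −15 °C, cells sit in concentrated, unfrozen salt and methanol between growing ice crystals, and four months of this is likely to kill nearly all of them. Storage at −80 °C is gentler, but is still well above the roughly −135 °C below which molecular movement effectively stops, so substantial losses can accumulate. The liquid-nitrogen plunge gives no lasting protection once the vials warm to −80 °C.

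It is tempting to think that 16 passages would erase this history. They amount to 64–96 days and dozens of generations, which is ample for replacing damaged membranes, proteins and pigments. However, passaging cannot restore lineages that died or reliably undo heritable changes in the survivors. For storage to matter, it must kill heavily and leave survivors that differ in relevant traits. Heavy killing is likely here, and freezing tolerance depends on membrane lipids, carbon reserves and stress regulation, all of which also shape the response to nitrogen starvation.

Her controls cannot reveal such a change, because the starved and replete flasks descend from the same survivors. Close agreement among triplicates, or even between the two frozen stocks, would not establish that the original behaviour had been retained.

She should measure viability immediately after thawing and starve an unfrozen reference culture alongside the recovered ones. If her aim is to preserve the strain's lipid productivity, she should cool the stocks in a controlled way and keep them in liquid nitrogen throughout.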